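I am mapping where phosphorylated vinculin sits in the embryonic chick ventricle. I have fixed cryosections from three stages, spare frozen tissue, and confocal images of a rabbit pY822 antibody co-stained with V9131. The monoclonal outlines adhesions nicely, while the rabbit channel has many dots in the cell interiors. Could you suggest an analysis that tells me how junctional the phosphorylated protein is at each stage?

Most people would begin by making a V9131 mask and measuring pY822 inside it. That could throw away most of your real signal. In developing mouse heart, pY822 lies mainly in cytoplasmic puncta that neither V9131 nor V4505 labels. A conformational change may hide their epitopes, although this is unproven. You need to test whether chick behaves similarly, so keep the dots and proceed as follows.

1. Confirm that the phospho-antibody's target region is conserved in chicken.

2. Restain with alpha-actinin to identify cardiomyocytes and N-cadherin to identify junctions. Draw all measurement regions from these markers.

3. Image whole cells at high magnification, using single confocal planes and identical settings across stages. Display separate channels, a merge, and insets that span border and interior.

4. Test specificity by removing the epitope. The mouse puncta vanish in newborn Y822F hearts, where the site cannot be phosphorylated. Lacking an equivalent chick, compare phosphatase-treated sections with buffer-only neighbors and try a second pY822 antibody. Both checks are weaker than the mutant, so report that limitation. If the dots pass yet lack V9131, the monoclonal is probably missing this pool in chick too.

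5. Set thresholds from the negative controls, subtract background, and measure pY822 over the entire cardiomyocyte area.

6. Divide mean junctional intensity by mean cytoplasmic intensity for each heart. A value above one indicates junctional enrichment, and comparing this ratio across stages answers your question. Avoid treating pixelwise pY822/V9131 as the fraction phosphorylated, since the antibodies may see different pools.

7. Run the frozen tissue on denaturing immunoblots and divide the phospho-band by the total band. Check whether this follows your whole-cell staining across stages. Both decline with age in mouse, but establish the chick timing yourself.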